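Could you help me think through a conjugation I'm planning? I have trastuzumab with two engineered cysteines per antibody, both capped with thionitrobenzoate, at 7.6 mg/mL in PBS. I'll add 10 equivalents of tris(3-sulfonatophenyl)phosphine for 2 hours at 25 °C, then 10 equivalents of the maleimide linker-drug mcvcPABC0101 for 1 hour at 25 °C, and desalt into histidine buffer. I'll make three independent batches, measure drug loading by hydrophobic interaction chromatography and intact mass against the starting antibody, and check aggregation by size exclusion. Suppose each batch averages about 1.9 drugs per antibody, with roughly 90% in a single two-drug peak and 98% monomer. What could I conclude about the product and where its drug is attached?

My main question is whether the phosphine removes only the caps. Two equivalents are needed for that, leaving about eight that could in principle open interchain disulfides and create other attachment sites. But thionitrobenzoate is an excellent leaving group, which makes its mixed disulfide much easier to reduce than an ordinary cystine. This bulky, charged triarylphosphine is also a much weaker reagent towards native disulfides than TCEP, so I expect good selectivity.

Would the data reveal it if I were wrong? Each opened disulfide supplies two thiols, so appreciable reduction on top of uncapping would produce species with four or more drugs. To hide within the two-drug peak, an antibody would have to open a native bond while leaving both of its more reactive engineered sites unconjugated. That is chemically implausible, and retained caps would show in the intact mass. With 90% in one peak and an average of 1.9, there is room for only a few percent of overloaded material.

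I also wonder about leftover phosphine, since it can add to maleimide and is not removed beforehand. That could consume linker-drug and cause underloading, but a loading of 1.9 out of 2 would show that enough survived.

I would therefore conclude that you have a reproducible, largely homogeneous, minimally aggregated conjugate, with one drug on each engineered cysteine in the main species and the interchain disulfides essentially intact. I would expect the intact mass to match the starting antibody minus two caps, about 197 Da each, plus two linker-drugs, allowing for the hydrogens restored on uncapping. The remainder is probably mostly underloaded antibody. The site assignment is a strong inference from the chemistry and the loading distribution, and peptide mapping would be needed only if you want direct, residue-level proof.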